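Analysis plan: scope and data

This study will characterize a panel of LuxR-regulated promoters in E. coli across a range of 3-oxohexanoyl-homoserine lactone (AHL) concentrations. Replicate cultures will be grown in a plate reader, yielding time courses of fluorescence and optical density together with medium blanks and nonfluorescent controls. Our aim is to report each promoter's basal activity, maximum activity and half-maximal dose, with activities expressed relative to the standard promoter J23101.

All activities will be normalized to a reference that never contains LuxR and AHL together. That combination can repress J23101, modestly at submicromolar doses and severalfold at tens of micromolar. Because the effect is promoter-specific, it does not cancel in a ratio. A fractional loss r would inflate activity by 1/(1 − r), so dose-matched references could bias both the fitted maximum and the half-maximal dose.

The reference will share the test constructs' backbone, reporter, ribosome binding site and promoter–reporter junction. It will carry the same LuxR cassette in the same location to match expression burden, and it will receive solvent only. Wherever AHL exposure is unavoidable, we will use a reference without LuxR and measure the cassette's burden separately.

After subtracting background from fluorescence F and optical density OD, we will average S = (dF/dt)/OD over exponential growth. Relative Promoter Units will equal S(test at each dose)/S(reference without activated LuxR). One denominator will serve all doses within a run, and response curves will be fitted to these values.

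The repression has been documented under few conditions and its mechanism is unknown, so we will measure it locally and apply no external correction. J23101 will be assayed with and without LuxR, each with and without the working AHL doses, alongside equivalent PlacIQ controls. For the LuxR strain, we will estimate r = 1 − S(with AHL)/S(without AHL). Fully matched J23101 cultures will serve this diagnostic purpose only.

A decline that requires both components while PlacIQ stays stable will be read as specific repression. A decline in both promoters will prompt a search for a global effect. Normal growth will not be taken to exclude repression or burden. We will repeat the check for susceptible promoters elsewhere in the circuits, such as J23102 or J23104, including any driving luxR. Every reported curve will state the reference's LuxR and AHL status.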